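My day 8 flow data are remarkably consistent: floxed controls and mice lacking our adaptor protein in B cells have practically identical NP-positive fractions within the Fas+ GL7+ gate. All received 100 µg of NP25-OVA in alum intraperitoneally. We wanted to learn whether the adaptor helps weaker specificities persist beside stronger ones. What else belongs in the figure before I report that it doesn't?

Best answer: The 25 in NP25-OVA stands out. That density largely excludes the weaker, OVA-specific cells even from controls, so your mutants have almost none to lose.

The figure needs immunizations where both populations survive. Test roughly NP3-OVA and NP9-OVA in controls, confirming that OVA predominates with the former and NP with the latter. Repeat your genotype comparison using both, adding an OVA tetramer stain. Plot each animal's OVA/NP ratio for NP3 and NP/OVA ratio for NP9. If the adaptor protects weaker specificities, deleting it should raise both.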